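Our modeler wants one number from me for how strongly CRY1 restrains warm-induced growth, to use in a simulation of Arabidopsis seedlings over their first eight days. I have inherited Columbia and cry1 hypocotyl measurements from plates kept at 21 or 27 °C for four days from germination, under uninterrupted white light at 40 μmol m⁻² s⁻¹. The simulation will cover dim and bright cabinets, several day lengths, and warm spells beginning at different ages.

I could divide the mutant's response by wild type's and send that off, but the model might then predict the wrong direction. My plates represent conditions where CRY1 masks the response. Without long nights, wild type warmed from germination responds well near 10 and hardly at 100, yet responds very strongly at 100 after four cool days. In both strong regimes, cry1 can show the smaller percent increase. Short days can also allow a large wild-type response in bright light.

I will therefore supply a separate estimate for each combination of intensity, schedule and day length. That means growing both genotypes at 10, 40 and 100, with immediate warming or four cool days first, under each photoperiod we simulate. Using at least 30 seedlings per group and three biological replicates, I will calculate 100 × (warm mean − cool mean)/cool mean, then the mutant-to-wild-type ratio.

The reversal is thinly documented and unexplained, so these runs will also check it. I will send absolute lengths too, because a taller baseline can lower cry1's percentage without CRY1 directly promoting warm signaling.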